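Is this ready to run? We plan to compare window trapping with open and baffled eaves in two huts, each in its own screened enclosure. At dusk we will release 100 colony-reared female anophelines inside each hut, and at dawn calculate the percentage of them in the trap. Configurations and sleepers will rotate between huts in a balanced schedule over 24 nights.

One hut or sleeper might hold mosquitoes better than the other, but your balanced rotation covers that.

You are also comparing percentages across a treatment, which misleads if the treatment shifts their base. A flat urine signal, divided by the urine's overall concentration, seems to rise after someone drinks. Similarly, baffles can raise a trap's share of wild mosquitoes because fewer turn up in the room, possibly through hindered entry. Findings on that are mixed, so check it whenever mosquitoes must find their own way in.

Yours start indoors, and your base is 100 under either configuration. Twenty more percentage points can only mean twenty more mosquitoes trapped. Go ahead, and compare the percentages as planned.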